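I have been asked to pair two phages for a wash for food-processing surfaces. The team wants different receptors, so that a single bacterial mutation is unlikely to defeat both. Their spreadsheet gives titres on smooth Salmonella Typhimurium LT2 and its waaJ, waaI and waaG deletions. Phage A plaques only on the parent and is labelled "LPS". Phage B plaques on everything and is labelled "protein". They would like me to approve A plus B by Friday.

Every mutant behind B's label has lost its O-antigen along with part of its core. B might need a core sugar on smooth cells, yet enter these stripped cells through a newly exposed protein. Both phages would then rely on LPS in the bacteria we care about, so I cannot approve the pairing yet.

I need ΔwaaB, which lacks the branch galactose but keeps O-antigen, and I will check its ladder against wild type by silver staining. I also want its complemented derivative, and ΔwaaL as the complete-core reference for the truncations.

For both phages, I will divide the ΔwaaB titre by the wild-type titre. I will also measure adsorption on every strain, even where plaques look normal, as 1 − (supernatant titre / cell-free titre).

If B fails on ΔwaaB and complementation rescues it, I will relabel it as core-dependent and reconsider the pair. If it still infects, I have excluded only that galactose. Nobody knows how common this route switching is, so B needs its own test.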